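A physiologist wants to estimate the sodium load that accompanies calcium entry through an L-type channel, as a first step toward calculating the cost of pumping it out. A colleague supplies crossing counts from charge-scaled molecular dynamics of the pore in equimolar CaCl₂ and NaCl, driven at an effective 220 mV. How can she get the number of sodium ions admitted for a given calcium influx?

First obtain new counts at about 100 mV or less, setting the input field to E = V/(fLz) for charge-scaling factor f and box height Lz. The reason follows from how counts accumulate.

In time t, species i makes Nᵢ = kᵢ(V)t crossings on average. The ratio is therefore R = kCa(V)/kNa(V), and the sodium load is the calcium influx divided by R. Time cancels, but voltage cancels only if both rates respond proportionally.

They need not, because the routes differ. Calcium advances when a third ion displaces one of two in the filter, whereas sodium must bypass that pair. Another 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to weaken the block, although the mechanism is unsettled. Near 200 mV, R can fall from tens to about one, inflating the sodium load more than tenfold.

Collect events through longer runs, and carry the counting interval on R into the load. The answer applies to the simulated voltage and salt mixture, so using it for a cell remains an extrapolation.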